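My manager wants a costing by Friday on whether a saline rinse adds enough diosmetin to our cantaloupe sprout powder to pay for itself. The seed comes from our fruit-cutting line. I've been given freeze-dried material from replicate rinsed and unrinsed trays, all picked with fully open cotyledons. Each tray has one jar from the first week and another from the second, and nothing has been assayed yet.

I must assay each tray's two jars separately. Despite matching in stage, early and late sprouts can differ more than salt changes them, and the gain might lie mostly in one harvest. Blending would hide which harvest repays rinsing.

I'll fit rinse, harvest and their interaction, with tray random, and compare treatments within harvests. Then I'll cost each harvest on concentration times dry mass, since salt may shift material into week two. The evidence for this pattern is slight, so these jars must show whether our seed follows it.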